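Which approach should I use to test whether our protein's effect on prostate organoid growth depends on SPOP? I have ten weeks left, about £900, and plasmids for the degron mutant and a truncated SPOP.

I'd knock down SPOP with two independent lentiviral shRNAs and test your protein in the pools. Your plasmids can't settle this alone, even if they agree, because the mutation destroys the degron and truncated SPOP can mask it, so both may exclude other partners. Truncated SPOP can also sequester substrates.

Assuming you're testing overexpression, cross control and SPOP hairpins with empty vector, wild-type protein and degron mutant. Allow roughly £200 for oligos, cloning and sequencing, £200 for validation and £500 for matrix and medium.

Spend three weeks cloning and making virus, then two transducing and selecting. Spin dissociated cells with virus at 600 g for an hour, include 10 µM Y-27632, and select with puromycin, usually 1 to 2 µg/ml. Look for about 80% knockdown by qPCR and accumulation of a substrate such as BRD4 or TRIM24. That leaves four weeks for three staggered experiments and one spare. Seed about 2,000 cells per dome and measure number and area after 7 to 10 days.

Compare each construct with empty vector in the same background, since SPOP loss itself alters growth. If your protein's effect disappears, it probably needs SPOP, which rescue with hairpin-resistant SPOP would confirm. If wild type instead comes to match a stronger degron mutant, SPOP normally restrains it. If the effect survives, report only that it persists after knockdown. Leftover SPOP may or may not suffice for your protein even when BRD4 accumulates, and checking that takes a knockout.

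Pooled Cas9 RNP knockout is better if your lab already electroporates organoids, and makes a negative result more convincing. Compare wild type and degron mutant there too, ideally with SPOP add-back, since remaining activity may not need the degron. Skip clonal lines, which would use up your time.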